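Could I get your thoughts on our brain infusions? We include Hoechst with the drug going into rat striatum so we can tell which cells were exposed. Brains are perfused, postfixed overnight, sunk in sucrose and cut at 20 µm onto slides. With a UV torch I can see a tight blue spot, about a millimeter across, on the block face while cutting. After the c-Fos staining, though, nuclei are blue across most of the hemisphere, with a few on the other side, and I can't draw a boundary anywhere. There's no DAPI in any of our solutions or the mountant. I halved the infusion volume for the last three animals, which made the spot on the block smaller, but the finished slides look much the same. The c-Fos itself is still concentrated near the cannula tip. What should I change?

Image the Hoechst before the sections get wet. The tight spot on the block suggests that it spreads during staining: Hoechst binds DNA reversibly, so washes, detergent and long incubations let it escape and label other nuclei. That explains why halving the volume changed only the block.

1. Cut a fresh section, dry it in the dark and tile it without mountant. Stain it, then reimage at the same exposure. A wider blue area confirms the cause. If it is already widespread when dry, the torch missed faint dye that spread in vivo or during postfixation and sucrose.
2. If the dry boundary is clear, align it with the c-Fos image using the cannula track and ventricles, or keep adjacent sections unstained for mapping. Photograph the block face with a ruler as a backup.
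3. For a marker that survives staining, infuse a lysine-fixable fluorescent dextran, starting around 1 mg/mL of the 3 or 10 kDa form. PFA anchors it in place.
4. Return to your original volume if it gave the intended dose, and analyze the three half-volume rats separately.

Either tracer only approximates drug exposure, since each spreads and binds differently. Avoid drawing the boundary from c-Fos itself, as that is your readout. For finished slides, use distance from the cannula tip.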